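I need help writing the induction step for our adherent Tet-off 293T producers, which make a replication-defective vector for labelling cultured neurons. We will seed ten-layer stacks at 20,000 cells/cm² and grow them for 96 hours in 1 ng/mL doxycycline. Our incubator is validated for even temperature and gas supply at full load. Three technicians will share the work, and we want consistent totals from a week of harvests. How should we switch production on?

With tall stacks, people usually fret about uneven warmth and gassing, but your validation answers that.

Think instead about how much liquid will travel over a surface that is only lightly stuck down. Such a layer can look sound until something drags on it, after which its damage shows up disguised as biology. Cancer biologists meet this when cells rip a fluorescent gelatin film, probably by traction, and the bare patches pass for enzyme activity.

Your vulnerable film is the 293T monolayer, and the drag would come from washing out the drug. Washing tends to make the week's yield both smaller and more variable, probably because each operator loosens the cells to a different degree. With three technicians, you could easily take that for an unstable cell line.

Write the step with no rinse of either buffer or medium, since ordinary exchanges remove enough doxycycline at your concentration. Have everyone drain gently, then immediately and slowly add 1,000–1,500 mL of warm, doxycycline-free complete medium per stack and level it across the layers. Discard the supernatant at 24 hours and refeed. Collect and refeed at 48 hours, and daily thereafter until detachment becomes substantial. Track shed cells and infectious titer, and judge each stack by titer times volume summed over all its harvests.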